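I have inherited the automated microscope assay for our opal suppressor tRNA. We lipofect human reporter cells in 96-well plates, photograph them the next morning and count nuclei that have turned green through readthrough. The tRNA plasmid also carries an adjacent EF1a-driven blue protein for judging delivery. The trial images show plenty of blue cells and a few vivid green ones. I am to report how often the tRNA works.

That count could understate what the tRNA can do. Strong Pol II transcription on the same plasmid can make cells with Pol III activity severalfold rarer, even under 2% by 20 hours, whether the genes are tandem or convergent. Abundant blue and vivid green cannot reassure me, because both can survive the loss. I will supply blue on a second plasmid and count green nuclei among all live cells. Since evidence across systems is thin, I will image tRNA-only and combined-plasmid wells alongside, matching copy numbers and topping up with promoterless filler.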